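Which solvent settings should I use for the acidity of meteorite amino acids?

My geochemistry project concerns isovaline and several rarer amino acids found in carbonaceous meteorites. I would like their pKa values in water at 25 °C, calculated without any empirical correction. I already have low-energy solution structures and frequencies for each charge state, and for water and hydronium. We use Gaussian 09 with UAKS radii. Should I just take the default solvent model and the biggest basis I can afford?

I would change both choices. The default, IEF-PCM, tends to predict values that are too high with those radii. Anions and zwitterions have appreciable density beyond the cavity wall, and older D-PCM with an explicit correction for this escaped charge typically cuts the error by half a unit or a little more. Leave out the correction and you lose that edge.

Use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` for single points. After the geometry, enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, above all, `ICOMP=4`. Make sure the printout includes compensation and the cavitation, dispersion and repulsion contributions. A bigger basis usually makes matters worse, probably because the radii were parameterized with small ones.

Give H2O and H3O⁺ exactly the same treatment so that errors can cancel. After adding thermal corrections, convert the free energy of proton transfer to water with pKa = ΔG/1.364 − 1.74, taking ΔG in kcal/mol and all species at 1 M.

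Backbone groups will still be uncertain by one or two units. The recommendation rests on a small family of compounds, so compare both models on measured relatives of your more unusual molecules.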